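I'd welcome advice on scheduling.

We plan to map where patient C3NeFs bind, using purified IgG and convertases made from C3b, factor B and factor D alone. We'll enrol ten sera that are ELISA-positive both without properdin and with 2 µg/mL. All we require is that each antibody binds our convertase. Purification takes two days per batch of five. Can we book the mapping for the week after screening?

Your entry rule resembles a known trap. A positive call at one low dose of a modifier can mask considerable inhibition, so antibodies that properdin inhibits often pass this screen and get mistaken for independent ones. You may well enrol some.

That matters when the conclusion depends on how an antibody behaves with properdin present. Your mapping contains none, and every enrolled serum will already have shown binding in its absence. Inhibited and independent antibodies meet your requirement equally, so telling them apart would not change a single enrolment.

Go ahead and book, with no time set aside for subtyping. Allow four working days for the two purification batches, do your usual purity and concentration checks, and take all ten forward as convertase-binding antibodies.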